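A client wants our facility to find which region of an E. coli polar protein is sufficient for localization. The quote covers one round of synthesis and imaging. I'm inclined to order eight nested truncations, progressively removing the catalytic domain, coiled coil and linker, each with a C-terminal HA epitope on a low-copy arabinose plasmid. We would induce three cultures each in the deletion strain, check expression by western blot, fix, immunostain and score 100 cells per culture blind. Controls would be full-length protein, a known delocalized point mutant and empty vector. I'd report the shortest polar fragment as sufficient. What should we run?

A polar signal in E. coli does not necessarily mean targeting. Misfolded protein aggregates are excluded from the nucleoid and collect at the poles, and cutting through domains or a coiled coil is a good way to make a protein misfold. My shortest polar fragment could simply be one that aggregates. I can't predict which constructs will do this, but across eight truncations the risk seems substantial.

My controls would miss it. The point mutant may fold perfectly well, so its diffuse signal says nothing about the fragments. A whole-cell western counts aggregated and soluble protein together, and blind scoring would faithfully record the wrong kind of focus. Low copy number helps without guaranteeing folding. Pelleting lysates would also be ambiguous, since a real polar assembly might sediment. I need to distinguish aggregates in the cells being scored, and with only one round, that has to be built in now.

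Other concerns weigh less. The HA tag is small, and the full-length control tests both its tolerance and the fixation. The deletion background rules out recruitment by the native protein. Uneven arabinose induction will vary the brightness, but 300 cells per construct should still reveal the pattern. A nested series only brackets the sufficient region, which is all the client needs.

I'll order the eight constructs, but run them and the controls in the deletion strain carrying a chromosomal IbpA fusion to monomeric GFP as an aggregate marker, with a heat-shocked sample to confirm that it reports after fixation. I'll call the shortest fragment sufficient only if it reproduces the full-length pattern without excess IbpA at its foci. Fragments that coincide with IbpA will be reported as uninterpretable.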